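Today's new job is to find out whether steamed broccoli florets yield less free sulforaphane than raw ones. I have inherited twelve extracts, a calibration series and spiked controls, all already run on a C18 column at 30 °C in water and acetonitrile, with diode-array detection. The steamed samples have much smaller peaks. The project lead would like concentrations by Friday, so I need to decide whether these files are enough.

A peak represents only the sulforaphane that survives the journey to the detector. That matters in gas chromatography, where minutes in a hot column can convert some of it to 3-butenyl isothiocyanate, leaving a broad hump ahead of the parent peak. For GC work I would want the oven held at 150 °C through elution.

These separations, though, were done in liquid at 30 °C. Nothing in the instrument was hot enough to cause that loss, so I have no reason to change temperatures or repeat the runs.

I'll process the files normally. I'll confirm the peak by retention time and UV spectrum, check that it is resolved from its neighbors, and fit area against concentration for the standards. Provided the samples fall within that range and spike recovery is acceptable, I'll multiply each concentration by the extract volume and any dilution factor, then divide by tissue mass. If the steamed replicates still come out lower, I'll report that as a real difference in extractable free sulforaphane, noting that unhydrolyzed glucoraphanin was not measured.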